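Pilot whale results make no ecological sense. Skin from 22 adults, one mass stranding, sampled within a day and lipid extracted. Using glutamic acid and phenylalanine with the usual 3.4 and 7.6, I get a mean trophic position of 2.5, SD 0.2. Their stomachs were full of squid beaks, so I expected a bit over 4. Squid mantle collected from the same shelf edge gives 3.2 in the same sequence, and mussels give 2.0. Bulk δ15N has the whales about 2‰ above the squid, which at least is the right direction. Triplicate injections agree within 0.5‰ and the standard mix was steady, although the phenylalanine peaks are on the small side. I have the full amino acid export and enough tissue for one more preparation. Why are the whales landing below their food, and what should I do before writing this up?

Most likely the equation is failing, as it can put toothed whales up to two levels too low. Your numbers imply a Glu minus Phe gap of 14.8‰ in the whales and 20.1‰ in the squid. A smaller enrichment factor cannot explain that reversal, and allowing about 4‰ for the whale's own step only lifts them to roughly 3.0. Phenylalanine itself appears to become enriched in whales, which narrows the gap.

Start with the export, and try proline, which is abundant in skin and may be less sensitive to diet quality: TP = 1 + (Pro − Phe − 3.1)/4.5. Results are mixed between labs and it can misrank species, so check it against your stomach contents first. Expect one plus the diet-weighted prey mean, about 4.2 if your squid are representative, and don't rely on it if it misses badly. Absolute values are uncertain by about 1.5 levels, so compare animals only within this population and tissue.

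Both formulas need sound phenylalanine values. Small peaks are vulnerable to coelution and background errors, which can repeat perfectly and leave a clean standard untouched. Inspect the peak shapes and 29/28 traces, plot phenylalanine δ15N against peak area, and check that the peaks fall within your standards' size range. Discard those below the size where replicates diverge.

Then compare whales and squid one amino acid at a time. If phenylalanine is several per mil higher in the whales while lysine is similar, suspect interference or whale physiology. If both are high, regress their sum against bulk δ13C and δ15N. Strong relationships suggest different baselines, making your squid a poor comparison, while weak ones favour trophic enrichment. If glutamic acid is low, check its integration and compare it with alanine, leucine and proline.

Save the last tissue until you have reinjected a few existing derivatives, more concentrated and with a slower ramp, alongside squid and size-matched standards. Check phenylalanine purity by GC-MS if you can. If you find interference, use the final preparation with cation exchange cleanup, and a different column polarity if needed. Muscle archived from the stranding would show whether the effect is specific to skin.

If phenylalanine proves clean, report the measured values and say that the standard calibration fails for these samples. Give the proline estimate with its uncertainty and how well it matched the diet, plus Glu minus Lys relative to the squid as supporting evidence. Base the diet interpretation on the beaks and bulk δ15N. Don't tune the constants to reach 4.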